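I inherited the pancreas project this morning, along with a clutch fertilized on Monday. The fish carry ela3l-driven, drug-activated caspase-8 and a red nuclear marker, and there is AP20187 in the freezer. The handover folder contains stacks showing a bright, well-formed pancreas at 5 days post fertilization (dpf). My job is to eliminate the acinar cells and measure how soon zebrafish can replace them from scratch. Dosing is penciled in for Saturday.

Saturday is 5 dpf, and the tissue will keep dividing rapidly until about 7 dpf. Brightness tells me about cells that already express the transgene. Immature ones probably turn it on after washout, so I would expect around five percent of the tissue to remain. Its expansion would hide the replacement I am meant to measure, and more drug would not reach those cells.

I will therefore add 5 µM AP20187 next Monday, at 7 dpf, and wash it out on Wednesday, at 9 dpf. That window is not a proven optimum. If our rearing conditions shift development, I will give untreated larvae 48-hour EdU pulses at successive ages, find the decline, and pilot ablations on either side.

I need treated fish and age-matched controls at 0, 2, 4, 6 and 8 days after washout, each given EdU for the previous 48 hours. The remaining fraction is treated acinar volume divided by control volume.

I will judge completeness on days 2–4. At washout, dying tissue is still being cleared, and by day 8 either schedule would give about a quarter of normal volume. I will count nuclei so that fluorescent clumps do not pass for cells, and run qPCR for ela3l and trypsin.

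Through day 4, I should find almost no red nuclei with EdU. If they are common, I will try a later start. After a clean ablation, I expect about four quiet days and faster growth on days 6–8.

Finally, I will stain for carboxypeptidase A, because about half a dozen ptf1a-positive, ela3l-negative cells should persist in the pancreatic head. I can call them the likely source of new tissue, but confirming that would take permanent lineage tracing.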